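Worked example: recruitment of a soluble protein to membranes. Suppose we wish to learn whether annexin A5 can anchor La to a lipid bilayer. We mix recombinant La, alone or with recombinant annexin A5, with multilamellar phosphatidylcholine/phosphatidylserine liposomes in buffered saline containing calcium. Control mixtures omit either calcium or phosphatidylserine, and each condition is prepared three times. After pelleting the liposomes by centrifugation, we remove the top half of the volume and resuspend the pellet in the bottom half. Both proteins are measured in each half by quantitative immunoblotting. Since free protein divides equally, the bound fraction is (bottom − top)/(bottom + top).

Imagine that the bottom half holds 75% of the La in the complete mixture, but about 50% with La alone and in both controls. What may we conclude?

I first ask what a pelleting assay relies on. It suits liposomes that sediment and proteins that stay in solution unless bound, with a pellet that occupies little volume. Multilamellar liposomes in saline sediment readily, whereas La and annexin A5, at roughly 47 and 36 kDa, should barely move in such a spin. The calculation gives (75 − 25)/100, or 50% bound.

Does La have the required solubility? It is an RNA-binding protein with a disordered tail, so I could imagine it aggregating with calcium or annexin and pelleting by itself. Half of it would have to do so to explain this result. Yet La without annexin divides evenly, and so does La with both annexin and calcium when phosphatidylserine is missing. Those controls leave little room for precipitation independent of the membrane.

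Could La merely be trapped when calcium and annexin act on the liposomes? Trapped fluid carries La at about the same concentration as the surrounding fluid, so it would not enrich the bottom half. Comparing equal volumes cancels it, and it certainly could not give a threefold difference. Any liposomes left floating would make me underestimate binding, rather than create it.

I conclude that annexin A5 recruits La to these bilayers in a manner requiring calcium and phosphatidylserine, with about half the La bound under these conditions and essentially none in the controls. I would expect the annexin blot to show bottom enrichment with the same requirements. Since the components are purified, association of La with membrane-bound annexin is the simplest explanation, though the experiment doesn't establish that they associate in solution or that annexin A5 anchors La in cells.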